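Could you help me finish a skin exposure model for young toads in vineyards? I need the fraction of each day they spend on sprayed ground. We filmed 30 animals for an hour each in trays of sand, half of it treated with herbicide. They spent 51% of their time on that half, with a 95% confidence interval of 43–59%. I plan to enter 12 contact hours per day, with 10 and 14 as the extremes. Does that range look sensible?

Your interval describes the filmed hour and places no bounds on the rest of the day. Toads may sit still at first and only later settle on clean ground, so an initial even split is compatible with just a few hours of daily contact. I would proceed as follows.

1. Mark daily contact as unknown, and run the model across 0–24 hours for now.

2. Film for about 24 hours, with infrared at night. Scoring every 15 minutes is enough, since duration matters far more than frame count.

3. Omit a boundary strip and calculate treated time / (treated time + clean time) for each toad.

4. Confirm that the animals visited both halves, plot hourly and cumulative values, and film longer if the estimate is drifting.

5. Multiply the mean fraction and its confidence limits by 24 to approximate daily contact hours.

Keep a scenario without avoidance too. The evidence for delayed avoidance comes from one species on freshly sprayed sand, and a preference in trays does not establish protection in vineyards.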